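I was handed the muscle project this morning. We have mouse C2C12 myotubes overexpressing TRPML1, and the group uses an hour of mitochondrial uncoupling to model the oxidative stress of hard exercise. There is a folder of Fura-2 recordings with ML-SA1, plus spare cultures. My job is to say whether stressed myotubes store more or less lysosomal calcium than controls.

I need a GPN measurement beside the agonist measurement before I say anything about storage. GPN bypasses TRPML1, whereas ML-SA1 release depends on the product of channel number, open probability and driving force. An hour of ROS could keep the channels active enough to lose some calcium and still produce a taller agonist peak. From the folder alone, I might call a depleted store fuller. Having extra channel does not protect me from that mistake.

I'll split sister coverslips between GPN and a nonsaturating ML-SA1 dose, all without external calcium and with 1 mM EGTA. After removing baselines, I'll express stressed peaks relative to vehicle. If GPN goes down and ML-SA1 goes up, my working explanation will be tonic activity, with sensitization outweighing partial drainage. If both go down, I'll report likely depletion and leave sensitization open.

I don't know how large this effect is in myotubes, and their sarcoplasmic reticulum could contribute to the GPN signal. I'll ask for endolysosomal patch recordings to look for increased basal current at fixed luminal composition.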